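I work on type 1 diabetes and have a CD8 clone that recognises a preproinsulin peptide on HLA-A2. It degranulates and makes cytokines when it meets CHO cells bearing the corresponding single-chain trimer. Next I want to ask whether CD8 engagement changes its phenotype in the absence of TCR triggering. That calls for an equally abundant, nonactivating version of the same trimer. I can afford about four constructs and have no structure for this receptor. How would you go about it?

Make V152E your lead candidate, and screen it beside two other helix substitutions. Save the fourth construct for testing CD8 function.

V152E deserves priority because it can abolish activation through unrelated TCRs without sacrificing surface display. Choosing a published hotspot such as K66A is less dependable. A contact that is essential with one peptide and receptor may matter less with yours, and a weakened ligand can still activate a sensitive clone. K66A may also reduce the amount of trimer on the surface, and tethering the peptide is no guarantee against that. You could then mistake weak TCR signalling, or a change in density, for an effect of CD8.

First, build each candidate in the preproinsulin trimer, since only the cognate peptide can reveal lost recognition. Locate valine 152 by counting from the start of the mature heavy chain.

Second, express the candidates transiently and add your clone for roughly three hours. Include wild-type and untransfected cells, and stain for CD107a, IFN-γ and TNF. Reject any candidate that leaves even one readout above the untransfected level.

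Third, derive stable clones with high HLA-A2 expression equal to wild type, and confirm that they remain silent. Any staining with a TCR-like antibody needs an irrelevant-peptide trimer beside it to expose cross-reaction at high density.

Fourth, move the successful mutation into a nonstimulatory trimer and coexpress that with a small amount of wild-type agonist. It should increase the response. This effect, coagonism, is your evidence that CD8 still works with the mutant. The CD8-binding knockout D227K/T228A cannot serve instead, because it removes the interaction you are studying.

V152E has support from only two specificities in CHO cells, so let your screen decide. When you write up, claim loss of activation, as you will not have measured binding, and mention that a change beside the groove may shift the peptide.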